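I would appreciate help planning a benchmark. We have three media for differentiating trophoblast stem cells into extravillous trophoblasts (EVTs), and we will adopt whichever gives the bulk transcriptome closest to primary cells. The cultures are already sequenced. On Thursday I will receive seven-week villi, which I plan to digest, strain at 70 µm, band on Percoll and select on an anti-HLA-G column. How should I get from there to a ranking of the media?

Clean the primary cells by size before you lyse them. Your column can also retain multinucleated syncytiotrophoblast fragments, which are weakly HLA-G-positive and get past both strainer and gradient. A benchmark containing them could favor the medium that produces the most syncytium.

A little carryover matters. If fragments make up a fraction p of objects, each with r times an EVT's RNA, they supply pr/(pr + 1 − p) of the total. Assuming r = 10, a 3% contamination supplies about a quarter of your RNA.

1. Elute into about 1 mL of cold buffer and keep it on ice.
2. Stain an aliquot with Hoechst and count several hundred objects under the microscope. Measure the small, mononucleated EVTs and the fragments, which are typically 25–80 µm wide with 5–15 nuclei.
3. Spread the suspension thinly in a dish and remove fragments with a micropipette, saving some for a reference library. For a low-input kit, you can collect the EVTs instead.
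4. If picking is impractical, test a mesh between your measured sizes, probably near 20 µm. Check for loss of large EVTs. A 40 µm mesh lets smaller fragments through.
5. Recount, aiming for no fragments in 600 objects, which gives a 95% upper limit near 0.5%. Set aside cells for HLA-G and hCGβ staining.
6. Spin at 300 × g for 5 minutes at 4°C, wash with 1 mL of cold PBS, spin again, aspirate and lyse immediately.
7. Confirm high HLA-G and MMP2, with CGB-family expression far below the fragment library. Check VIM, CD68 and HBB for stromal, macrophage and erythroid carryover. CSH1 and PSG transcripts cannot establish contamination, because EVTs express them too.

Support for manual separation is limited, and the mesh and volumes need validating, so let your counts guide you. Once the benchmark passes, rank the media by their similarity to it.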